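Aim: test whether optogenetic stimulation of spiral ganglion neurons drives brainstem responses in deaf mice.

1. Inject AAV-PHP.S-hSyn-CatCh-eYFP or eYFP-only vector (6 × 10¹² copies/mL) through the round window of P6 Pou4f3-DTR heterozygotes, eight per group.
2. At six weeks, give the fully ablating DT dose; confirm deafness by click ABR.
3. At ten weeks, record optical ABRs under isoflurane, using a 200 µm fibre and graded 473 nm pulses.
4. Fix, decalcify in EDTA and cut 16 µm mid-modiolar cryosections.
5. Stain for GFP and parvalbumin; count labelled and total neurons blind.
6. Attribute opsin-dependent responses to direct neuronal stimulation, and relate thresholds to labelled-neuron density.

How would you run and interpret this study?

Let us start with where the virus can go. At P6, vector injected through the round window can reach the spiral ganglion, but also the vestibular organs and, through the cochlear aqueduct, the brain and opposite ear. That would compromise an opposite-ear control, but we have a separate eYFP group. Blue light also fades steeply in bone and blood, so a fibre at the cochlea should mainly excite nearby neurons.

Could the light act through hair cells instead? The synapsin promoter favours neurons, and the fully ablating toxin dose removes hair cells whether or not they took up vector. Click ABR alone could miss a surviving patch after a partial lesion, but here it confirms a complete ablation regimen. Any response caused by heating, light-generated sound or electrical pickup should also appear in the equally deafened eYFP mice.

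We then need the neurons to last until recording. Removing hair cells in newborns can cause substantial secondary neuron loss, but we ablate at six weeks, when the ganglion is much less dependent on them, and wait only four weeks. These neurons do not divide, so the vector should persist. Isoflurane may raise thresholds, but early brainstem waves survive it, and both groups receive it.

Finally, the neurons must show up in our counts. EDTA decalcification generally preserves antigens, and the GFP antibody recognises eYFP even if its fluorescence fades. Parvalbumin also marks hair cells, but their location could not be confused with the ganglion. Mid-modiolar sections sample more neurons than the fibre illuminates, which may weaken the relationship between density and threshold without creating an opsin-dependent response.

I would run the study as planned, and I am fairly confident that the risk of misattribution is low. We can read short-latency, light-graded responses confined to CatCh mice as direct neuronal stimulation, with the density relationship as supporting evidence.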